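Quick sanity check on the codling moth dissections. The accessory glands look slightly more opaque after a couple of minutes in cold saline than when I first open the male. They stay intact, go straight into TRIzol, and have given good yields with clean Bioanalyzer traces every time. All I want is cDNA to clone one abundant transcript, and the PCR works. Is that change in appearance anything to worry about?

No, that's nothing to worry about. Accessory glands are packed with protein-rich secretion, and they commonly turn a little cloudy in cold saline, probably because the secretion responds to the change in temperature or salts. It isn't a sign of RNA degradation. Consistently good yields, clean traces and a working PCR are much better evidence than appearance, and cloning one abundant transcript is a forgiving use of RNA.

Keep dissecting as you are and go ahead with the cloning:

1. Amplify from your existing cDNA with a proofreading polymerase, using about 25 to 30 cycles to limit errors.
2. Clean up the product, or gel purify it if there is more than one band. Proofreading enzymes generally leave blunt ends, so use a blunt vector or add a short A-tailing step with Taq before TA cloning.
3. Sequence three or four clones in both directions. If you pooled males, a difference shared by several clones may well be a real allele, whereas one seen only once is more likely a copying error.

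Keep a spare aliquot of the RNA at −80 °C, so you won't need to dissect again if you later want the transcript ends.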